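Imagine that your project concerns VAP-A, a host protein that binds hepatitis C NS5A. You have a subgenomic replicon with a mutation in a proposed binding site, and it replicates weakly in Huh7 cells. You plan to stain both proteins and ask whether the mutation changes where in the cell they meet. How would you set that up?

Many of you will compare it with wild type, and I'll ask whether any sick replicon would look the same. Then you'll offer to use a plasmid. But there are NS5A mutants that cluster from plasmids and don't in replicons. And different labs get different answers. S225A is said to look normal from a CMV-driven plasmid, yet it clusters from a T7-driven one, and nobody knows why. Whichever picture your plasmid gives, test it in replicating cells.

So find yourself some equally sick replicons. With at least one isolate, replicating S225A crowds around the nucleus, while P315A, just as impaired, stays scattered. That tells you sickness alone isn't sufficient.

For your project, choose two replication mutants far from the binding site. Confirm that their RNA and NS5A have fallen as far as yours when you fix the cells. Image them with your mutant and wild type, hide the labels, and score position apart from brightness in comparably stained cells. Credit the mutation with relocating the VAP-A meeting sites only if yours alone moves them.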